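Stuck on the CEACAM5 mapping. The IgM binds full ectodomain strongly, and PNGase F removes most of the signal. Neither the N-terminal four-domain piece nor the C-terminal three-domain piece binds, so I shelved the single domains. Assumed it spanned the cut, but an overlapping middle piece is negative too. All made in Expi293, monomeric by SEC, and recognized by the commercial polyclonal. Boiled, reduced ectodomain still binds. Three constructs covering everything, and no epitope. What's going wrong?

Take the single domains off the shelf. A glycan-reactive antibody can miss a large fragment yet bind a domain within it, even from the same host, so your negatives don't exclude them. How often this happens is unknown, but it's easy to check.

My best bet is that your IgM recognizes an N-glycan, or a glycan-dependent epitope, that the fragments don't present adequately. PNGase F sensitivity points that way, and survival after boiling and reduction argues against a conformational site. Neither SEC nor the polyclonal tests for glycan presentation.

There are three explanations worth considering:

- The fragments may carry too few copies. IgM often depends on many weak contacts, and full CEACAM5 has about 28 potential N-glycosylation sites, so splitting it could drop binding below threshold. Restore avidity by capturing fragments densely on beads or displaying them on cells.
- Construct boundaries may change glycan processing or exposure, even in Expi293. Express the fragments alongside the full ectodomain and compare lectin blots or released glycan profiles. If your positive ectodomain actually came from another source, different glycans become the leading explanation.
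- The fragments may coat poorly or in an unhelpful orientation, which a polyclonal can tolerate. Tag capture or a Western blot should get around that.

I'd first dot blot all seven single domains and your four proteins in a threefold series from about 1 µg, alongside a dense tag capture assay, using an anti-mu secondary and an irrelevant IgM control. Rescue at high density supports avidity, whereas rescue by capture even at modest density suggests a coating problem. If the fragments stay negative at matched glycoprotein mass, pursue the glycan differences.

In parallel, make the full ectodomain with about 5 µM kifunensine or in GnTI-deficient cells. Loss of binding implicates processed glycans. Test sialidase too, with a mock digest, and check whether complete PNGase F digestion after denaturation removes the residual signal.

If a domain binds, knock out each of its N-glycosylation sites, including complex-type ones. Confirm hits singly and together in the full ectodomain, which may not need the same glycans. If nothing smaller binds, a glycan array is the next step, followed by domain swaps or grouped glycosylation site mutations in the full ectodomain. There may be no single site to map, and a repeated glycan epitope would be a legitimate result.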